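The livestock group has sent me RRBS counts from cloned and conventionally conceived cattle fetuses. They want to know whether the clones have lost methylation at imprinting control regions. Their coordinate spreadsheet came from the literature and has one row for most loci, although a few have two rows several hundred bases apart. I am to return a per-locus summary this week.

Those paired rows may describe single imprinted regions, with the best-covered CpGs lying between them. Strict overlap would discard that signal. Before scoring or blaming coverage, I'll plot the gaps and 1–2 kb flanks at every locus. Where CpGs are about 50% methylated in controls and sharply reduced across affected clones, I'll merge or extend, stopping when that pattern or coverage ends. Then I'll average all well-covered CpGs within the same boundaries for everyone. Evidence for this is sparse and from mice, so important revisions need checking in independent fetuses.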